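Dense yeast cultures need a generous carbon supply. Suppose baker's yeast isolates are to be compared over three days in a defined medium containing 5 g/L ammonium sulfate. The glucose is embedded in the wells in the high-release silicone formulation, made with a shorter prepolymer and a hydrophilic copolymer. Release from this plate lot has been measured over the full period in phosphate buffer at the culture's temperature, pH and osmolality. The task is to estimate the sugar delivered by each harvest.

The buffer measurements are suitable for this purpose. Ammonium is a concern with the standard silicone matrix, where it lowers measurable delivery by about half and makes an ammonium-free calibration roughly twofold too high. These wells contain the high-release formulation, whose output hardly depends on ammonium, pH or osmolality.

Proceed in the ordinary way by fitting glucose mass = rate × time + initial burst over the linear range, then reading off each harvest. Retain this plate's own intercept, since its burst is larger than the standard plate's, and leave the fitted rate unadjusted.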